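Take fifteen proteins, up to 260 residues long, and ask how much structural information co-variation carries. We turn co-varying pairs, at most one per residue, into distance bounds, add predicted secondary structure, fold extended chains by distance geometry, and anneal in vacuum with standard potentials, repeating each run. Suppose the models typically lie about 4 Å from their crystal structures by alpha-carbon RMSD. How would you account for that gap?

Let's write down what separates a model from its crystal structure. It is tempting to label the whole 4 Å as information missing from co-variation, but our models have also passed through sparse distance bounds, predicted secondary structure and vacuum annealing. The crystal coordinates were fitted to thousands of observations on a hydrated protein. Our reconstruction errors occur on only one side of that comparison, so they cannot cancel. Repeating runs reveals scatter, but every repeat shares the same biases.

Suppose we had perfect contacts. At most one loose bound per residue would still leave helices free to slide and loops free to wander. Vacuum potentials would not reliably repair this, because they omit the hydrophobic effect and overweight electrostatics. Misplaced helix and strand ends add further error. As a rough estimate, we could finish 2 to 3 Å away with no false contacts at all.

Is that enough to matter? If we treat the errors as independent and add their squares, a 2 Å floor explains a quarter of the squared deviation, and a 3 Å floor explains more than half. By contrast, crystal packing and coordinate uncertainty, usually around 1 Å or less in the core, explain little.

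We should therefore read the gap as a mixture of contact errors and a probably substantial contribution from the reconstruction itself. These runs cannot give the split. To find it, we run the identical procedure with true contacts from each crystal, matched in number, sequence separation and bound width, and then swap in the observed secondary structure. We also anneal the crystal structures themselves to measure drift. If true contacts give 3.5 Å, better inference would gain us little in this procedure, whereas 1.5 Å would implicate the inferred contacts. Until then, 4 Å shows that co-variation with secondary structure can specify the fold, without establishing the limit of its information.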